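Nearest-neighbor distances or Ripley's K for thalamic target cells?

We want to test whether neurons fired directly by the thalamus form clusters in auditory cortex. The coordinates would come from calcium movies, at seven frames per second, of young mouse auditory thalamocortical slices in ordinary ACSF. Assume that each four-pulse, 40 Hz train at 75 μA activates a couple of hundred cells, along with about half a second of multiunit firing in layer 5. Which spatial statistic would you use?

Collect the coordinates with network bursts suppressed before you run either one. That half second of firing is an UP state, and most of your points would be cells active only during it. Both statistics would mainly describe the burst's layout. Dialing back the stimulator risks removing your real targets, as UP states can be easier to evoke than detectable short-latency spikes.

Add 40 μM APV, or bring Ca²⁺ to 4 mM and Mg²⁺ to 4.2 mM using chlorides instead of phosphate and sulfate salts. Your 75 μA is suitable if it gives bursts on consecutive trials beforehand and none afterward, with the early field potential still there. Plan on only about 10–20% as many points, and patch some of those cells to verify monosynaptic timing.

Gaps in the new map could be direct responders that the treatment silenced, which a normal field potential cannot rule out. If your argument needs those gaps to be real, follow several direct responders on-cell during wash-in. Then use either statistic against random draws from all loaded cells, and state that the result applies to a possibly biased subset.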